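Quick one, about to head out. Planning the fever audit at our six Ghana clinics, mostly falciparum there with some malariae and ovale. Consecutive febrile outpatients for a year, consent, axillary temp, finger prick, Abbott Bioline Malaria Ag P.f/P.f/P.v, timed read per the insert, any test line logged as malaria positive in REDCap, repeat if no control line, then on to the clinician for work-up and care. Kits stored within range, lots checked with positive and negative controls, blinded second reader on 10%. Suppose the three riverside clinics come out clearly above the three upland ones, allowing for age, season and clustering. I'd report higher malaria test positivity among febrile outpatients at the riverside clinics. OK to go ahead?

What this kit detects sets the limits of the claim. Its lines target falciparum HRP2, falciparum LDH and vivax LDH, so what happens with malariae and ovale? The labels cannot tell us. Limited experimental evidence suggests both can trigger the falciparum LDH line alone, although laboratories' results are mixed, and that pattern needs a local check before anyone assigns it a species. It would mislead an audit counting falciparum cases or suspected HRP2 deletions. Here any test line is logged simply as malaria positive, which is correct for those patients.

Some infections will be missed, and HRP2 can persist after treatment, but the claim concerns test positivity with one kit, and everyone goes on to a clinician. Controlled storage, lot checks, timed reads and a second reader limit differences in handling, while the analysis allows for age, season and clustering.

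Go ahead as planned. If the adjusted difference is clear, report higher malaria test positivity among febrile outpatients at the riverside clinics.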